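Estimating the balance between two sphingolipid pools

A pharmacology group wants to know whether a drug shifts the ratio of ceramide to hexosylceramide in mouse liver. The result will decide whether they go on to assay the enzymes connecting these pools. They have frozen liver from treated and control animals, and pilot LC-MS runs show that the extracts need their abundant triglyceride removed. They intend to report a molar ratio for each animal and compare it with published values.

The usual approach is to defat with hexane and 95% methanol and trust that losses cancel in the ratio. They do not cancel, because hexosylceramides remain in methanol while ceramides increasingly enter hexane as water rises. The uncorrected ratio drops by roughly a quarter at 2% water, and by over half at 5%, relative to anhydrous solvent. Choosing shorter ceramides offers no dependable escape, and uneven water content could imitate a drug effect.

Before extraction, add deuterated ceramide and a separate hexosylceramide standard. Partition dried extract from about 3 mg of liver once between 2 mL of hexane and 1 mL of methanol with 2% water, which suffices to remove most fat. Use one carefully measured solvent batch throughout. Vortex, centrifuge, dry the lower layer and reconstitute it. Quantify each class against its own standard, and only then divide.

Fatty liver may behave differently, so examine both layers of pooled extract at 0%, 2% and 5% water. Confirm adequate fat removal and that each standard follows its class before interpreting the ratio.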